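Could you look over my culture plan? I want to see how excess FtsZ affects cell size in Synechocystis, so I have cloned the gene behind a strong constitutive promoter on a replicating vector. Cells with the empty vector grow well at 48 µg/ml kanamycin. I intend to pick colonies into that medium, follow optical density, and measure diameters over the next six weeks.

Start your liquid cultures near 3 µg/ml, about a fifteenth of what you planned, and include low-dose selection plates. Excess division protein can be harmful, and stronger selection may favor cells with more plasmid copies. Such a strain may survive long term at only a tenth or so of the vector's dose. That estimate comes mainly from BolA in Fremyella, so find your own threshold.

Set up 48, 24, 12, 6, 3 and 1.5 µg/ml, each with a plasmid-free control. Passage everything several times, since the first growth curve can suggest a dose roughly fourfold too high. Whenever you transfer, centrifuge an aliquot and inspect the supernatant. A blue tint means that cells have burst and released phycobiliproteins.

Keep a dose at which growth repeats, the supernatant stays colorless and the plasmid persists. If it also lets plasmid-free cells live, work with early passages and test for the plasmid frequently, without going back up. Before measuring diameters, grow the empty-vector strain at that same concentration and compare FtsZ by immunoblot.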